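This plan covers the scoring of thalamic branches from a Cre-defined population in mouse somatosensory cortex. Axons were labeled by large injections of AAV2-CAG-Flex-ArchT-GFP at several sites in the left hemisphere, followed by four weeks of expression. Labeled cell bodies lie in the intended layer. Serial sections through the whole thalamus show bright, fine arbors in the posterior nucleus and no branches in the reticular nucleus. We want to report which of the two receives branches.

We will score the sections as they stand. An empty region can mislead when the label comes from a reporter cross, whose weaker, bilateral signal may show bundles yet conceal sparse axons. These axons were filled by a strong Cre-dependent virus from large, one-sided injections, and the target itself was searched throughout, so no relabeling is needed. We will tabulate branches by nucleus and animal, then report that the population arborizes in the posterior nucleus with no branches detected in the reticular nucleus, giving the injection sites and sizes.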